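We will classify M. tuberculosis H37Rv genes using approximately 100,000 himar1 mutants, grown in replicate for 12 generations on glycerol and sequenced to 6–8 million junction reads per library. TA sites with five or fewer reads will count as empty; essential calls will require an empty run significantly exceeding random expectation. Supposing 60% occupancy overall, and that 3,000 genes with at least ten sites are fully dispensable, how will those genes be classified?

Let's follow a bacterium with an insertion in one of these genes. It recovers from mutagenesis, joins the pool and doubles twelve times on glycerol. Because the gene is fully dispensable, it keeps pace with its neighbours and expands about 4,000-fold. Waiting during harvest does not erase its junction, since we are reading DNA. Its share of the library should stay roughly constant.

Could we still lose it at transfer or below the read cutoff? With 6–8 million reads across 100,000 mutants, we average 60–80 reads per mutant, and more per occupied site. Clumping, sampling and uneven amplification will push some sites to five reads or fewer. However, those losses are scattered and are already reflected in our 60% occupancy. They would have to remove many neighbouring sites together to mimic essentiality.

So how often do we get a long gap by chance? Each site is empty with probability 0.4, making ten specified sites all empty with probability about one in 10,000. Even if all 3,000 genes had only ten sites, we would expect about 0.3 wholly empty genes. Longer genes offer more chances for a gap, but a run test that accounts for site number allows for that. Dispensable genes should also exceed 60% occupancy, because the overall figure includes essential genes, which makes our test conservative.

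The remaining concern is that himar1 disfavours some sequence contexts, so sites are not equally accessible. These poor sites are a minority and mostly interspersed with usable ones. They could mislead us about an occasional short gene, but hardly hundreds.

We should see nearly all 3,000 genes classified as nonessential, with insertions along their lengths and only short empty runs. With the usual correction for testing many genes, false essential calls should number roughly zero to a handful.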